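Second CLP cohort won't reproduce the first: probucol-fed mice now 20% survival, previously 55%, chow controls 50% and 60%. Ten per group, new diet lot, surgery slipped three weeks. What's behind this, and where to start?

Chance is the likeliest explanation. Two survivors out of ten versus five or six gives a Fisher's p of about 0.2 to 0.35, and neither cohort clearly differs from its controls. Check that 55% too, since ten mice can't give it as a simple proportion, and an exclusion or censored animal may be involved.

If the change is real, I'd first suspect longer exposure, assuming the mice stayed on probucol through the delay. It accumulates in tissues and sharply lowers HDL, which supplies the adrenals with cholesterol, so three extra weeks could have weakened the corticosterone response to sepsis. Next comes the diet lot, which may differ in drug content or base formula. The steady controls argue against a big change in CLP severity, and three weeks of age alone should matter little in adults.

Start with the feeding dates, weights, diet certificates and times of death, then measure total and HDL cholesterol in any banked plasma from both cohorts. Different preoperative cholesterol points to different exposure, and assaying probucol in both lots will tell you whether the diet is responsible. Early deaths with hypothermia or hypoglycemia would point toward the adrenals, even if cholesterol is equally low in both cohorts.

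Before another survival run, feed five or six mice per group the new lot for either the original or the extended duration, alongside controls and the old lot if any remains. Stagger the starts so everyone is tested at the same age. Measure HDL, corticosterone before and an hour after ACTH, and adrenal lipid, since low HDL doesn't always deplete the adrenals. If duration matters, fix the interval from diet start to surgery. If the lot matters, order one verified batch with a matched control diet. A blunted ACTH response would justify steroid and vehicle arms on both diets. Judge rescue against each diet's own vehicle arm, because steroids can also close a gap by harming the controls.

If everything matches, treat it as noise and analyze the cohorts together, stratified by cohort. Detecting 55% versus 20% survival takes about 30 per group, best spread over several days with the surgeon blinded.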